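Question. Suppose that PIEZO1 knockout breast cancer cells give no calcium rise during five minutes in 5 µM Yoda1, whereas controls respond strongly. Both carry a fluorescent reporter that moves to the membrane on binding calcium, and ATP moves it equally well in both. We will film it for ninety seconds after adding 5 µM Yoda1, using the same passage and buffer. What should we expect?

Model answer. Editing might have damaged calcium signalling generally, but the normal ATP response sets that aside.

We are predicting a downstream event from the loss of an upstream signal. That can fail when exposure outlasts the validating assay, giving a compound time to act by other routes. With Yoda1, protein changes that take days often vanish in knockouts but sometimes partly persist. Laboratories differ, so such endpoints need checking individually.

Here, however, the film lasts ninety seconds, well within the period when calcium stays flat, at the same dose and passage. The reporter also responds directly to calcium, so the prediction reaches no further than the evidence.

Expect the reporter to move to the membrane in controls and stay cytosolic in knockouts. Film as planned, and read that difference as PIEZO1 dependence.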